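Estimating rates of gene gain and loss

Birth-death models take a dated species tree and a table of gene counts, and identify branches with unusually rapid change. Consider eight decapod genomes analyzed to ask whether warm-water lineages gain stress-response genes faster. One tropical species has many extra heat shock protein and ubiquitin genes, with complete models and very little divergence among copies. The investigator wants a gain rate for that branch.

The rate is meaningful only if the table counts host genes. A large endogenous DNA virus can carry both kinds of gene, even with introns, so every insertion raises several families together and mimics coordinated adaptation.

Before fitting, align the flanks of the similar copies and compare them with virus and repeat libraries. If they share a long block, extend its consensus to the termini, and search it with protein profiles for viral polymerase, capsid and envelope genes. Map it back and calculate:

Element copies = total nonoverlapping matched length / consensus length.

Check this against half the element-host junction count, then against each family's excess. Agreement is suggestive, but reclassify a gene only when it lies inside the viral element.

Screen all eight genomes, because viral content can differ greatly between relatives. Tabulate viral copies separately, resolve allelic copies among the rest, and fit the model to host counts, with and without unresolved fragments. How commonly this correction matters is unknown, and refitting with the original table shows its effect in your data.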